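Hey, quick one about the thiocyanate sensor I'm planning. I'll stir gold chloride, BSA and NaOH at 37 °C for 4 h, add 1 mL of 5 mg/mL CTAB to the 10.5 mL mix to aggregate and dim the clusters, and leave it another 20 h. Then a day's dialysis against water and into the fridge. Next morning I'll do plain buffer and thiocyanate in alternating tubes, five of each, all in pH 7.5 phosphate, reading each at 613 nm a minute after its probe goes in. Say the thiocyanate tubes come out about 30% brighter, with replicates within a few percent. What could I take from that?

Suppose we announce that thiocyanate brightens the probe and turn out to be wrong. What could have slipped past us? The first candidate is a probe that is still changing. Dialysis removes free CTAB, and moving from cold water into room-temperature phosphate could loosen or tighten the aggregates, shifting the fluorescence without any thiocyanate.

But we have to make that drift favour one set of tubes. Each is read a minute after its probe goes in, so changes caused by dilution get the same time in both sets. Alternating the tubes spreads any warming, settling or ageing of the stock across both. For drift to produce a 30% gap, it would have to be about that large between neighbouring tubes, and then our five blanks could not agree within a few percent. It would otherwise have to zigzag in step with our pipetting, which is implausible.

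What the blanks can't see is something arriving only with the thiocyanate, such as a shift in pH or ionic strength. Both sets are in the same phosphate, though, and at trace sensing concentrations the added salt is negligible beside the buffer. That would become a serious explanation only if we used millimolar thiocyanate or unmatched volumes, in which case we'd want a matched chloride tube.

So we can take the result at face value: at the concentration tested, thiocyanate makes this batch about 30% brighter at 613 nm after one minute in pH 7.5 phosphate, and baseline drift doesn't explain it. That fits redispersion, although we'd need a particle size measurement to establish the mechanism. Our next steps towards a sensor are a concentration series and a panel of competing anions, keeping the same timing and interleaved blanks.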